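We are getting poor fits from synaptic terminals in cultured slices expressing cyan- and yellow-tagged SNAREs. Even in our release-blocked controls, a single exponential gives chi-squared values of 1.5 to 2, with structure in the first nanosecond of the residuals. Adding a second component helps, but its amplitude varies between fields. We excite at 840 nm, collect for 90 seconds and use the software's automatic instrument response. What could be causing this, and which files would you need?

My best bet is the donor, since ECFP and Cerulean decay multiexponentially even without FRET. If donor-only slices misfit similarly, use two components and compare amplitude-weighted mean lifetimes, or switch to mTurquoise2.

The fast component could also be real FRET. With N-terminal tags, two SNAREs can stay associated in terminals after a toxin cleaves the third, so use donor-only slices as your zero. Its amplitude rises with acceptor expression, so plot it against yellow intensity across fields.

Next is the automatic instrument response, which can distort that first nanosecond. Measure it using second harmonic light from urea crystals (with a filter passing 420 nm), then refit.

Autofluorescence could explain the varying amplitude, especially if dim fields are worst. Check unlabelled slices, threshold and pool terminals, and try 860 to 880 nm.

I'd need raw decay files from good and bad fields, donor-only and unlabelled slices, any measured response, and your fit settings, filters, count rates, exact constructs and blocking method.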